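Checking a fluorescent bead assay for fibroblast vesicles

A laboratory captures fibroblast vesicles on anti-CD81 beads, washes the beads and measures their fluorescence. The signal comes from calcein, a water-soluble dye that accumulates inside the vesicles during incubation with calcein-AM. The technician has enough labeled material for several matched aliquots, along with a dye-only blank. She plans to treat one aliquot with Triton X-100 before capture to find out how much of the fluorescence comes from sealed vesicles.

The reporter here is a free dye held inside the vesicle, so it stays with a bead only while the surrounding membrane remains sealed. That feature decides which control is suitable.

Detergent controls can mislead when an assay captures one surface protein and detects a second. A scrap of membrane carrying both still registers, and concentrated Tween-20 can even increase the reading, probably by producing more scraps. For those assays, about 20 minutes of cooled sonication without detergent is the better-supported negative control.

Open scraps cannot hold a pool of calcein. They may still bind through CD81, but the released dye is washed away. The technician should therefore proceed with her ordinary lysis control.

She should incubate one aliquot with Triton X-100 and another with the same volume of buffer, then capture, wash and read both alongside the blank. The detergent-sensitive fraction is 1 − (lysed − blank)/(untreated − blank). A value near one supports the usual conclusion that the fluorescence came from dye enclosed by membranes.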